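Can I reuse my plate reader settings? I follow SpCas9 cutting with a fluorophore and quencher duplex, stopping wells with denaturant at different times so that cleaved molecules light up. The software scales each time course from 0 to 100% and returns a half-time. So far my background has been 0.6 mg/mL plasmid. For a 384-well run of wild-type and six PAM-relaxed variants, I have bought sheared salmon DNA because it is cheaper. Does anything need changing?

Best answer: Change the scaling and find the dose again. Microgram for microgram, sheared genomic DNA can be a much harsher inhibitor than plasmid. Wild-type may keep a similar fast rate while cutting only a small share of the substrate, which your software would stretch to 100%. Your variants could give nothing but noise.

Give each background its own dilution series from 0.01 to 0.6 mg/mL, plus zero. Convert fluorescence to fraction cleaved using uncut and fully cut standards in matching background. Fit both amplitude and rate, then screen where every enzyme clears baseline.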